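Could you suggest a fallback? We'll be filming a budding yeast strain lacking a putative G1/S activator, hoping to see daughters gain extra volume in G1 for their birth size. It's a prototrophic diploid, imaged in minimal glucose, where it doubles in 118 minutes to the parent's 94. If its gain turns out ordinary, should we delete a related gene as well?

Your readout combines the thing you want with something else that separates these strains, and two such contributions can offset each other. Protein interaction predictors are similar: one that is poor at finding new partners can still score well by picking easy self-binding pairs.

Your mutant grows about a fifth slower, so G1 could last a quarter longer with no change in log volume gain. You'd miss the very delay you're after.

Before building another strain, extract G1 minutes from the same movies. Across your range of doubling times, slower growth by itself barely alters a wild-type daughter's wait at a given birth size. Compare median durations in ten shared birth-size bins, using at least 100 daughters per strain. If the mutant's average delay exceeds the variation between parental replicates, confirm it with 300.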